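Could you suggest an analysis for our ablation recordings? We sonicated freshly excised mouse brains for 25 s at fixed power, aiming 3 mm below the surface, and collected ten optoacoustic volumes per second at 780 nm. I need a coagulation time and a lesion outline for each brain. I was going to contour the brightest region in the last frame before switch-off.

At this wavelength, brain signal can peak and then decline as tissue coagulates, probably because added scattering keeps light out. Your contour could therefore miss the core. Instead, average the fractional change from baseline in thin ellipsoidal shells around the focus. Read probable onset where the central trace turns down. Fit A(1 − exp(−t/τ)) to those 25 s only, and put your outline in the outermost shell whose clear rise is interrupted, starting with R² < 0.95. Not every lab sees this behavior, so compare your outlines with stained sections.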